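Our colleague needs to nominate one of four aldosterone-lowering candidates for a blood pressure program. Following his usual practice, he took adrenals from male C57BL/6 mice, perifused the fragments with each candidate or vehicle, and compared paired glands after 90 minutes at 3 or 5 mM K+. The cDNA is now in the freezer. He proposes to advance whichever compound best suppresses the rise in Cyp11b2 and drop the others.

**Review:** This material probably cannot support a nomination. Male mouse fragments are not expected to induce Cyp11b2 under these conditions. A fold change near one could make an inert candidate look fully effective, while comparison with an equally flat vehicle could make a good one look useless. The ranking would reflect noise.

He should assay the vehicle cDNA first, especially as the evidence about males is sparse. For each pair, he should subtract the normalized Ct at 3 mM from that at 5 mM. If this ΔΔCt centers on zero, no candidate should be dropped.

The repeat belongs in females, whose fragments roughly double the transcript. He should begin with about six eight-week-olds per treatment, fed a diet under 0.02% potassium overnight, a standard step of unverified importance. After 30 minutes of equilibration and 60 of pretreatment, he should stimulate for 90 minutes with drug still present. Once vehicle gives a ΔΔCt near −1 and 10 nM tacrolimus brings it near zero, he can rank candidates by their difference from vehicle.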